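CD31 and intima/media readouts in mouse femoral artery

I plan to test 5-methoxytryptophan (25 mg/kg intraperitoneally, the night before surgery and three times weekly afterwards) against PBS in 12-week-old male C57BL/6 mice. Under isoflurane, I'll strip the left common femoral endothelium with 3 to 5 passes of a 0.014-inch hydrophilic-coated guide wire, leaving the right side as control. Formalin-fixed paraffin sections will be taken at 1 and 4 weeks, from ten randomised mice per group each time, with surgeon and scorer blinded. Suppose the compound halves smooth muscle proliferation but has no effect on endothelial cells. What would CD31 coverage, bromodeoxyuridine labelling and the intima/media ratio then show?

CD31 coverage should be similar in treated and PBS mice, being partial at 1 week and largely restored by 4 weeks. Bromodeoxyuridine labelling of medial and intimal smooth muscle should be roughly halved, most clearly at 1 week, with endothelial labelling unchanged. The intima/media ratio should differ little at 1 week and be clearly lower with treatment at 4 weeks. Uninjured right arteries should show continuous CD31, almost no labelling and essentially no neointima.

Endothelium regrows from the wound margins at its own pace, whereas neointima accumulates over weeks, largely from smooth muscle. The ratio need not fall by exactly half, because migration and matrix deposition also contribute, and differences in division compound over time.

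A wire this size stretches the artery and may occasionally tear the internal elastic lamina, deepening the injury. To create a false treatment effect, however, tears would have to be concentrated in one group. With randomised mice, a blinded surgeon and the same procedure throughout, they should only add some scatter, leaving the expected pattern intact.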